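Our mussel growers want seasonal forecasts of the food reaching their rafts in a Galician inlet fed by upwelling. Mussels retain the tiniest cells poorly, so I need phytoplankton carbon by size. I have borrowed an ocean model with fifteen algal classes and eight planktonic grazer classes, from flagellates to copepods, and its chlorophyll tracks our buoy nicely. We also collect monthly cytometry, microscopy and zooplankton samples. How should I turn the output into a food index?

An index taken straight from this run could badly understate edible carbon by assigning it to cells the mussels barely catch. If your eight grazers all ease off feeding at the same low prey concentration, that shared refuge can let tiny algae take over and push diatoms into last place. The buoy's chlorophyll would not reveal it.

Inspect the feeding code before tuning anything else. If the refuge is shared, replace it as follows.

1. Give each planktonic grazer a threshold of T = 0.012·V^0.27 mmol C/m³, using its volume V in µm³. Flagellates can then keep cropping small cells while larger algae build up.
2. Total its preference-weighted prey as F, and take X = max(F − T, 0).
3. Distribute specific ingestion, gmax·X/(X + k)·(1 − exp(−ΛX)), across those prey, with maximum rate gmax, half-saturation k and Λ = 1 m³/mmol C.
4. Rerun with 0.025 replacing 0.012, then with a uniform threshold, changing nothing else.

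The scaling is provisional and may not transfer to your inlet. Choose the version that best reproduces your monthly group biomass and zooplankton-to-phytoplankton carbon ratio, then sum the sizes mussels retain. Check the biggest diatoms separately, since the model may still lose them.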